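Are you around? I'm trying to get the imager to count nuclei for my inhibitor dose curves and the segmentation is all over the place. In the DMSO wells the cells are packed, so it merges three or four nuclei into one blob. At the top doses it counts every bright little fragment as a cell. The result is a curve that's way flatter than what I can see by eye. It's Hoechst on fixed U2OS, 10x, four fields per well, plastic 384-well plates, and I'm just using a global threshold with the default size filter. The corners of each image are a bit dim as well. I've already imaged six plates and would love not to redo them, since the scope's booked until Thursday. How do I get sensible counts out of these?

You shouldn't need to reimage. Merging undercounts your controls and fragments inflate your top doses, so both flatten the curve, and both can be fixed in analysis.

I'd export the raw TIFFs, correct the shading and run StarDist's pretrained fluorescent nuclei model in Fiji or Python, as it handles touching nuclei well. If you'd rather use the imager's software or CellProfiler, follow all four steps below. With StarDist, you only need the first and last.

- Fix the dim corners by averaging all the images from each plate, smoothing heavily and dividing each image by the result.
- Replace the global threshold with adaptive Otsu, using a window a few nuclei wide. Set a minimum threshold so that nearly empty wells don't turn noise into objects.
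- Split clumps with a shape-based watershed, starting with seeds at least 10 µm apart. Increase the spacing or smoothing if single nuclei get cut in half.
- Raise the minimum area to about a third of the median for single DMSO nuclei, probably 50 to 80 µm², checking your pixel size first. Exclude objects that are both small and very bright too, which removes dead cells at the cost of a few mitotic ones. Keep the upper limit generous, since arrested cells can have huge nuclei.

Tune on about ten fields spanning DMSO, middle and top doses, then compare with hand counts on a few fresh ones. Agreement within about 10%, with no trend across doses, is good enough. Lock the settings for all six plates, drop out-of-focus fields and normalise mean counts per field to each plate's DMSO wells.

If the packed wells still won't separate, use total nuclear area after removing fragments, bearing in mind that drugs which enlarge nuclei will look weaker.

Seed fewer cells next time, aiming for 70 to 80% confluence at fixation. Packed controls may have stopped growing, which flattens the curve even with perfect counting.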